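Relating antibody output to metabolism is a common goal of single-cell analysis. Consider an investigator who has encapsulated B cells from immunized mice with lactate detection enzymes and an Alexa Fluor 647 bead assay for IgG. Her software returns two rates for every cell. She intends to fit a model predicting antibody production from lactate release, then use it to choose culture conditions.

The model depends on which cells remain measurable. Together with lactate reagents, many B cells can extinguish the dye. Calling them nonsecretors distorts the fit, while deleting them preferentially removes high lactate producers. Before fitting, run live cells with and without the reagents. Calculate whole-droplet loss as (initial intensity − later minimum) / initial intensity. Mark IgG unmeasurable wherever loss exceeds the median plus three standard deviations of occupied droplets lacking lactate reagents. Report that share, and compare the remaining cells' secretion with the control. When the share is large, the model describes only a selected subset.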